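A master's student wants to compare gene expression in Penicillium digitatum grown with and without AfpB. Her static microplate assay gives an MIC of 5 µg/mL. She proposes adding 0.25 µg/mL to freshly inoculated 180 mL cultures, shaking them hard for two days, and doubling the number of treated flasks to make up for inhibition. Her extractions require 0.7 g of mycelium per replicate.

A quick calculation would treat MIC/20 as a mild dose, when it may leave her no mycelium at all.

**1. Why might doubling the flasks fail?**

AfpB present from inoculation can prevent growth in hard-shaken cultures at roughly MIC/60. Around MIC/130, she should be prepared for only a twentieth of the control mass, even with rich medium and plentiful conidia. Extra flasks help only if something grows.

**2. How should she choose the dose and flask count?**

Those ratios rest on few doses, so she should test twofold steps from MIC/16 to about MIC/1,000, plus a control, under her final culture conditions. She should extend the series as needed to find reproducible partial growth. If her chosen dose yielded 0.08 g per flask, 0.7 divided by 0.08 would round up to nine flasks.

**3. Could she add the protein after growth instead?**

Yes, if she wants the acute response. She could give two-day-old mycelium MIC/4 for one to three hours. This cannot stand in for continuous exposure, because some genes respond in opposite directions.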